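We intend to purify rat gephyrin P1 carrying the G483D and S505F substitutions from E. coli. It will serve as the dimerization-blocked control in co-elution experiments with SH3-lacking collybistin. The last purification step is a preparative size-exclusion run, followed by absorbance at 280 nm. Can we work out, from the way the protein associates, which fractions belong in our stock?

A hasty answer would carry over the rule for wild-type gephyrin and save the early fractions, which here could only add unwanted material to the control. That rule exists because wild-type trimers, without lipid, give no collybistin complex detectable by size exclusion, whereas wild-type higher oligomers do.

Start instead from how the peaks arise. The column separates by hydrodynamic size, so each stable assembly state elutes at its own position. Wild-type gephyrin supplies trimers at about 315 kDa and higher oligomers at an apparent 1.2 MDa. Those oligomers require the E-domain to dimerize. G483D/S505F blocks that dimerization, so this variant forms trimers but no higher oligomers. It follows that there is no assembly-competent early pool to lose.

Nor would lipid change the choice, because this variant fails to form the complex even with brain lipids. A lack of co-elution is exactly what the control should show.

Locate the trimer peak, check its purity on a gel, and pool it in the usual way as your stock.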